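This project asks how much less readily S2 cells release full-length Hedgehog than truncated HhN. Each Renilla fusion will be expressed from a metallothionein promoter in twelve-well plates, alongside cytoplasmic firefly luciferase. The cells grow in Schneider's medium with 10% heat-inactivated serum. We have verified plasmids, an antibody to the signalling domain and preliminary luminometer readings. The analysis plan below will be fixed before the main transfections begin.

The primary comparison will use cultures supplemented with cholesterol before and during expression. Hh consumes cholesterol when it cleaves itself, and S2 cells cannot synthesise sterols. Overexpression can outrun the supply from serum, leaving precursor in the endoplasmic reticulum. That precursor adds to lysate luminescence, so an unsupplemented comparison could make missing cholesterol look like retention by a cholesterol anchor.

**Dose selection.** We will pilot water-dispersible cholesterol at 0, 0.5×, 1× and 2×, where 1× is 4 µL of 250× stock per mL of complete medium. A carrier-only condition will be included if available, since cyclodextrin could itself alter release. From lysate blots we will calculate f = processed/(processed + precursor), using the bands near 56 and 80 kDa respectively. We will adopt the lowest dose at which f plateaus and the cells stay healthy.

**Schedule.** In both the pilot and the main experiment, supplementation will start once transfection is complete and continue for five days. We will then induce for 36 hours in fresh medium containing cholesterol and 100 µM copper sulfate. Both constructs will receive the same dose at every medium change.

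**Outcome.** We will calculate R = medium Renilla activity/lysate Renilla activity and monitor health with firefly activity. If cholesterol was limiting, supplementation should raise f and R for full-length Hh without raising R for HhN. If processing is already complete, we expect little change.

**Remaining precursor.** We will report the dose, f, R and R/f. The last approximates release relative to mature cellular protein, assuming that both forms are equally luminescent and only processed protein leaves. If half the lysate protein is precursor, R understates that release about twofold.

**Interpretation.** We will not convert the remaining gap into anchor strength. HhN accumulates in the endoplasmic reticulum and Golgi and is more sensitive to COPII depletion, so it is not a freely secreted reference. Nor will we treat cleavage as evidence of palmitoylation.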